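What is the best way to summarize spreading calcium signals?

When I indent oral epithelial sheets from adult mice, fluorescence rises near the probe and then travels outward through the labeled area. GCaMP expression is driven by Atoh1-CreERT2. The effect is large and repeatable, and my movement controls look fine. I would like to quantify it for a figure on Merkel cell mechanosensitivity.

Hold off on calling this a Merkel response. Other oral epithelial cells, probably keratinocytes, can produce large calcium waves under compression even when Merkel cells are absent. They may also account for most of what your driver labels. Your controls pass because the calcium rise is real.

The decisive check is a whole-mount stain for GFP and keratin 8 (K8). Work out what proportion of the GFP-positive area is also K8-positive. Poor selectivity has only limited documentation, so a high proportion would justify keeping your mice. With a low one, caption the figure "labeled epithelial cells" unless you can verify responders individually.

For new recordings, VGLUT3-Cre is the better starting point, subject to that same stain. Quantify baseline-normalized fluorescence changes one cell at a time, choosing bodies 9–12 µm wide and rejecting irregular patches. In gum tissue, restrict yourself to clustered cells.

To learn whether the wave needs Merkel cells at all, compress Fura-2-loaded sheets from epithelial Atoh1 knockouts. A wave that persists there does not require them.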